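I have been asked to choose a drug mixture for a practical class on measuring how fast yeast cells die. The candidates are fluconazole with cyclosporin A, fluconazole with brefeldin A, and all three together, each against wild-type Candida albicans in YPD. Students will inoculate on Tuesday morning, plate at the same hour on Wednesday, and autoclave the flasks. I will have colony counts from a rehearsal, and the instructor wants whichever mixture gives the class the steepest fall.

The flasks go into the autoclave at 24 h, so the only killing that matters happens on the first day.

I would need a longer rehearsal if anyone wanted the population to stay down. Cyclosporin and brefeldin look alike as fluconazole partners after one day, but by the third the cyclosporin cultures are growing and the brefeldin cultures are still suppressed. That is why lasting killing is ranked at 72 h. This class is measuring speed, though, and its cultures will be gone before that difference appears. An early count is the right measurement.

First, I'll dilute the yeast to about 10⁵ CFU/ml in YPD and set up three flasks per mixture, along with untreated and single-drug controls. I'll use fluconazole at 10 µg/ml, cyclosporin at 1 µg/ml and brefeldin at 15 µg/ml.

Next, I'll sample at 0 and 24 h, just as the students will. I'll wash the cells so that the drugs don't follow them onto the plates, resuspend them in the original volume, and spread tenfold dilutions on drug-free agar. Including 100 µl undiluted gives me a detection limit of 10 CFU/ml.

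Once the colonies are up, I'll convert them to CFU/ml and calculate log₁₀(count at 0 h) − log₁₀(count at 24 h) for each flask. If a sample yields no colonies, I'll enter 10 CFU/ml and record the drop as a minimum. Then I'll compare the mixtures against the scatter among their replicates. I expect the three drugs together to win, since they kill more in a day than either pair.

I'll stop the rehearsal at 24 h and give the instructor the mixture with the largest log drop.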